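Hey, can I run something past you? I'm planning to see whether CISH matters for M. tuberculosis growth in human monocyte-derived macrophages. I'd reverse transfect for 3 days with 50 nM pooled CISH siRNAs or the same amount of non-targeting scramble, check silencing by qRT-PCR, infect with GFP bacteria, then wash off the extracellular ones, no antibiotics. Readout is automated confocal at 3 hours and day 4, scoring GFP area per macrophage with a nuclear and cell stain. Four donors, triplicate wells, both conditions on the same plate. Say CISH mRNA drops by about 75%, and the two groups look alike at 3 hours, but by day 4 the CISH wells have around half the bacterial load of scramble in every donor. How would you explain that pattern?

My first thought is whether transfection harms the macrophages, since dying cells could detach and take their bacteria with them. Lipid and RNA can also trigger innate responses. But scramble gets the same reagent, dose and timing, and the readout is per macrophage. To halve the load, the CISH pool would need to cause substantial, selective loss of heavily infected cells. Similar 3-hour images argue against early damage, and the day 4 nuclear counts would expose later loss. A sequence-specific off-target effect is possible, although pooling dilutes each siRNA's contribution.

Then I consider the remaining handling. Washing without antibiotics can leave some extracellular bacteria, but both groups get the same washes and show equal uptake, and there is no drug to enter the cells. The stains and plate are shared too, and I see no reason for them to halve GFP area in just one group.

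I'd conclude that CISH most likely supports intracellular M. tuberculosis growth or survival after uptake, so silencing it helps macrophages restrict the infection. GFP area won't separate slower replication from increased killing. Comparable day 4 cell counts, colony counts and the same effect with individual siRNAs would strengthen that reading.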